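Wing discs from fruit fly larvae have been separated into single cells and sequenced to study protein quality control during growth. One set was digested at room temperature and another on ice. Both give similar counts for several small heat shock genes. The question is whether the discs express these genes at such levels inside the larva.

A transcript count combines surviving original RNA with RNA made during digestion. Thus warm = original + W, and cold = original + C. Equality implies W = C, which need not be zero, since chilled cells can still mount heat shock and cold-specific responses.

The size of C is uncertain in flies, so measure it. Digest for 30 minutes in darkness with 10 mM 4-thiouridine, alkylate with iodoacetamide, and calculate T-to-C conversions per reference T sequenced, subtracting unlabeled background. Normal turnover also contributes, so label intact larvae equally long and homogenize their discs. Labeling well above that control indicates induction.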